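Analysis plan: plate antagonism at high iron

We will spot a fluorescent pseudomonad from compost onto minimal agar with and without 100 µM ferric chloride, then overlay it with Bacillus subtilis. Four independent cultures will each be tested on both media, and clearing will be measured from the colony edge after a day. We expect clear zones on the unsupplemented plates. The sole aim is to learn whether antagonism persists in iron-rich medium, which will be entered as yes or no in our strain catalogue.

Added iron represses the whole pyoverdine pathway, so a zone can vanish on supplemented agar even when pyoverdine alone does not account for it. That matters whenever the loss of a zone is used to identify the inhibitor, a claim that requires purified compound to reproduce the effect at the level the colony makes. Our catalogue entry names no compound. It concerns the effect of iron, and adding iron tests that directly, so we will use the ordinary paired comparison.

For each culture, we will subtract the zone width on supplemented agar from the width on unsupplemented agar. We will report both widths and the mean difference with its 95% confidence interval, counting absent zones as zero. A pair will be valid when the producer and lawn grow well on both plates and the unsupplemented plate shows clearing.

We will enter yes for reproducible clearing on supplemented agar and no for its absence, with the medium, indicator and iron concentration alongside. The paired plates will complete the study, with no purification needed.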